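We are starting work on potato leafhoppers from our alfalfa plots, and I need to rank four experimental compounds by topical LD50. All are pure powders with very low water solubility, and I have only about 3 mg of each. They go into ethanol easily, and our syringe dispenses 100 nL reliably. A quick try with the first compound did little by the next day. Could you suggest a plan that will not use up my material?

Most people would raise the dose or switch to acetone. Hold off on both, and first add 0.01% Tween-80 to all your solutions, including the control. A lipophilic compound can be entirely in solution and still be poorly delivered to a waxy insect. This surfactant probably helps it spread and enter, and leaving it out can inflate an LD50 tenfold or more. Your ranking could then reflect delivery more than toxicity.

1. Make up 100 µL of Tween-80 to 10 mL in absolute ethanol. Take 100 µL of that and make it up to 10 mL again. This is your working vehicle.
2. Divide the dose in ng by the droplet size in nL to get mg/mL. For 300 ng in 100 nL, you need 3 mg/mL, or 0.6 mg in 200 µL of vehicle.
3. Dilute with working vehicle to obtain 100, 33, 11 and 3.7 ng per droplet, so the surfactant never varies.
4. Run a pilot, dosing chilled adults on the abdomen. Include matching doses in plain ethanol, and give each vehicle its own control group. This matters because the advice rests on sparse evidence, largely from psyllids, and 0.01% may not be ideal for leafhoppers.
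5. Check at 24 hours that the vehicle kills fewer than 10%. If a compound works only with Tween-80, formulation was holding it back.
6. Shift each series to bracket half mortality, then treat about ten adults per dose in each of three cohorts, again scoring at 24 hours.
7. Convert the proportions dead in treated (T) and control (C) groups to (T − C)/(1 − C). Fit the curves and list each LD50 with its confidence interval and vehicle.

Save the remaining powder for any compound that fails both ways. That is the time to spend it on different adjuvants or solvents, stronger doses, synergists or injection.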